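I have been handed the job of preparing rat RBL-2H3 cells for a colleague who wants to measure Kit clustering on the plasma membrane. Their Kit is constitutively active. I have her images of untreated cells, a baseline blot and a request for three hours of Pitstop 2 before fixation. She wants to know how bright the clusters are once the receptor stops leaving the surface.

I need the receptor to survive those hours. Closing only the clathrin route probably sends Kit down a filipin-sensitive path to degradation, so dim clusters might just mean lost protein. I will combine 50 µM Pitstop 2 with 1 µg/mL filipin from the start. Others' results are inconsistent, so I will also test vehicle and each drug separately, especially as filipin could itself alter clustering. She gets the slides only once I see surface staining and a loading-corrected mature Kit band comparable to vehicle.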